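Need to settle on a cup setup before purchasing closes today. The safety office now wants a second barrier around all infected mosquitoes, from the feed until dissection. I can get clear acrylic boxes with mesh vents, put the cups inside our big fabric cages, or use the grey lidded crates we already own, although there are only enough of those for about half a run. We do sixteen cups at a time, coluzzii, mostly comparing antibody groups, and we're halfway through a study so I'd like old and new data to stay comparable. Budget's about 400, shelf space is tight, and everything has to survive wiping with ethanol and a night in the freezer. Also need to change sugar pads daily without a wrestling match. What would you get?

I'd get the clear acrylic boxes, provided the supplier confirms they tolerate your ethanol wipe. Acrylic can craze and crack with repeated alcohol use, so if they can't confirm it, buy clear polypropylene boxes with latching lids and fine mesh vents. Those handle ethanol well, though you should let them warm up after freezing before flexing the latches.

Four stackable boxes holding four cups each, plus a spare, should suit your shelves and budget. Check the dimensions against your cups, leaving room to lift the pads off, and get the safety office's approval of the mesh and closure before ordering.

Clear, vented walls keep light and airflow closest to what your earlier cups had, and let you spot escapees before opening. The grey crates would darken the cups, and darkness around the feed can raise P. falciparum oocyst prevalence and counts in coluzzii. Using them for half a run could make an antibody look better or worse than it is, and shift infection levels from your earlier feeds. Fabric cages are a reasonable stopgap, but they are bulky and hard to wipe down.

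Spread each antibody group and the controls across boxes, keep the stack evenly lit, and put a temperature and humidity logger inside one box before the first infected run. Keep controls in every feed and analyse inhibition relative to them, noting the changeover date, so that old and new results remain comparable. Squeeze out the sugar pads well, as drips and condensation build up quickly in boxes.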